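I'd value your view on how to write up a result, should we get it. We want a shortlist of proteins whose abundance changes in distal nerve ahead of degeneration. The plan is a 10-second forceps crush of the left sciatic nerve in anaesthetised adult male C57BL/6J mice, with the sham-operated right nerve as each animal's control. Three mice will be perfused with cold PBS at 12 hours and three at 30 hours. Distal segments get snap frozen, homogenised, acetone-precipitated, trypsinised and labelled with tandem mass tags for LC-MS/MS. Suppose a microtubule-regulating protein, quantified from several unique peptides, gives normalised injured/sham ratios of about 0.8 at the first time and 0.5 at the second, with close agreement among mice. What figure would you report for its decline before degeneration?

My first question is whether 30 hours really precedes degeneration, since calcium-driven proteolysis in fragmenting axons could easily halve a microtubule regulator. In adult wild-type mouse sciatic nerve, though, distal axons generally stay continuous for roughly a day and a half, then break up quickly. Motor terminals fail earlier, but they aren't in this sample. To explain a 50% loss, fragmentation would have to involve a large share of axons, with time for their protein to be cleared. That is unlikely at 30 hours, although the margin is modest and the destruction programme may already be starting.

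Next I wonder what the forceps do besides interrupting axons. They destroy tissue locally and let in plasma proteins, which PBS perfusion won't remove once they have left the vessels. That could dilute every resident protein after normalisation. However, an apparent halving would require total protein to double, which is implausible in a segment taken clear of the crush. It would also drag down myelin proteins and neurofilaments, so I could check it in the same data.

Then I follow the chemistry. Cold perfusion and freezing slow proteolysis, while acetone can lose some proteins and modify some peptides. Both nerves receive the same treatment, though, and several unique peptides make a modification artefact unlikely. The tags have a more directional side effect, because co-isolated peptides contribute reporter signal and pull ratios towards one. That could understate the fall, but would not create it.

I would therefore report a decline of about 50% relative to sham at 30 hours, before the expected onset of widespread fragmentation, with about 20% already evident at 12 hours. I would describe these as TMT-measured changes in whole distal nerve, with three mice per time, and put the protein on the shortlist.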